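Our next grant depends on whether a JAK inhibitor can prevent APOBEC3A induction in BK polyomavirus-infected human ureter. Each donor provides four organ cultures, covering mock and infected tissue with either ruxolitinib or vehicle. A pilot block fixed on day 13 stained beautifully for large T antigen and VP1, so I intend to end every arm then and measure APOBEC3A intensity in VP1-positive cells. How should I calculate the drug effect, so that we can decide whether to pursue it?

Detectable APOBEC3 in this tissue belongs to the late, cytopathic stage and lies mostly in virus-negative cells bordering those being extruded. On day 13, your vehicle arm may have almost nothing for the drug to suppress, however strong its viral staining.

Move all four arms to about day 21, maintaining treatment through the third week. Infected cells will still be abundant. First check the infected vehicle arm for inclusions, extrusion and surrounding APOBEC3A. If it shows only viral proteins, that donor cannot answer your question, and the next should run longer if mocks remain healthy. This check matters because the timing has only modest support and donors differ.

Across several levels, measure infected cells, their antigen-negative neighbours and distant cells separately. Make the neighbours your primary readout. For each donor, subtract the corresponding mock intensity, then calculate inhibition as 1 − (induction with drug ÷ induction with vehicle).

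Use an APOBEC3A-specific antibody, since APOBEC3B may persist despite JAK inhibition. Compare infection and extrusion between arms too. Reduced staining would justify follow-up, but would not establish fewer mutations.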